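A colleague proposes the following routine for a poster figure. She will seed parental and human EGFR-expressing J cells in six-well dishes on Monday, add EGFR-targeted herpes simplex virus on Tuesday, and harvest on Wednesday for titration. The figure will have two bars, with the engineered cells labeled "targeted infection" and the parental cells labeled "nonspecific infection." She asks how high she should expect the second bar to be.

Using parental cells as the nonspecific control is customary, but here it mislabels a blockable signal. Expect the second bar at roughly 1% of the first, and expect cetuximab to reduce it to background. Entry is probably through the cells' native hamster EGFR.

She should add cetuximab and equal-dose isotype dishes for both lines, keeping antibody present before, during and after exposure. The original bars still show the gain from human EGFR. She should rename the second "parental" and report whatever cetuximab alone removes as specific infection.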